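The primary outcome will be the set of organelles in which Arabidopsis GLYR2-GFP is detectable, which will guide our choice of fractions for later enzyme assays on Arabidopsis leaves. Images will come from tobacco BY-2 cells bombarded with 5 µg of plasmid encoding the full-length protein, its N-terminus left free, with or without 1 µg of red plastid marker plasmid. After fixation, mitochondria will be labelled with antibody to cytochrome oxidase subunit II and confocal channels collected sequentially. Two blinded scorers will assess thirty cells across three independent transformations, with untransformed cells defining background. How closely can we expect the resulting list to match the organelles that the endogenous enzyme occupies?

Green fluorescence reports where folded GFP accumulates, so the list depends on whether the fusion is sorted like native GLYR2. Its free N-terminus leaves the targeting presequence exposed, and import machinery is well conserved between tobacco and Arabidopsis.

The first concern is a false mitochondrial signal. Bleed-through or fixation autofluorescence could produce green puncta, and small BY-2 plastids can resemble mitochondria. However, sequential collection, untransformed cells and separate organelle markers address these possibilities. If no fusion entered mitochondria, antibody-positive bodies would remain at background in the green channel.

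A second concern is overexpression, including competition with the plastid marker for import. To add a false organelle, excess protein would have to be recognised and imported there. Saturation more readily leaves precursor in the cytosol or leads to its degradation. Cells without the marker test for competition, while dim cells indicate whether a location requires heavy expression.

Finally, BY-2 plastids are not photosynthetic, and a dual-targeted protein could partition differently in leaves. This could substantially change the proportions, but changing the list requires a destination to disappear or fall below detection. That is less likely, especially without chlorophyll fluorescence to obscure faint signals.

The list should therefore match the endogenous organelles well enough to choose fractions. Plastids are expected, and mitochondria should also be included if GFP consistently coincides with the antibody. Diffuse signal confined to very bright cells should not count as a native location. The leaf assays can then establish each fraction's share of activity, allowing for cytosolic GLYR1 contamination.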